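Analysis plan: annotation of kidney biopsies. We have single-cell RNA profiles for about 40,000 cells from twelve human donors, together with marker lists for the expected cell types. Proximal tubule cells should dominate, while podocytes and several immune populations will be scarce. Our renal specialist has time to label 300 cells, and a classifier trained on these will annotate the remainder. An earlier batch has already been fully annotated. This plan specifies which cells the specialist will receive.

We will remove doublets first and then, in rounds, label the cells about which the classifier is most uncertain.

We will not aim at moderately uncertain cells as a way of avoiding doublets. On filtered data, selection around the 75th percentile of uncertainty tends to produce a worse classifier than random selection, whereas selection from the very top tends to produce a better one.

1. We will run quality control and doublet detection, normalize the retained cells, and compute 20 principal components.
2. We will assemble 20 starting cells by cycling through the expected kidney types, each time taking the unchosen cell with the highest mean expression of that type's markers. The specialist will label these, which should cover more types than a random start.
3. We will fit a random forest to the labeled cells' components.
4. For every unlabeled cell, we will calculate the entropy H = −Σ p log₂ p over its predicted class probabilities.
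5. The specialist will label the ten cells with the highest entropy. Any suspected artifact will be rejected individually and replaced by the next cell in rank.
6. We will repeat steps 3 to 5 until 300 cells are labeled, then fit the final classifier.

We will tally the selected types after each round. If a type is absent, we will look for it by its markers, because a type that resembles one already labeled may be misclassified confidently and never be selected.

The size of the benefit is uncertain, so we will measure it in the annotated batch. We will compare this procedure with random selection at equal budgets over ten train-test splits, scoring held-out balanced accuracy. Any softer cutoff, even the 95th percentile, must pass the same check before use. The expected ranking is not established under heavy doublet contamination or unreliable labeling, and we will report either if encountered.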